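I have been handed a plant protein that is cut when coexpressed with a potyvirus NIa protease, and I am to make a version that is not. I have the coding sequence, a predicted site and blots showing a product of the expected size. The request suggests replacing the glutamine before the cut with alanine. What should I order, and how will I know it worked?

I need to consider what that alanine adds. These proteases strongly prefer valine at P4, four residues before the cut, and a small residue at P1′, just after it. They sometimes tolerate an unusual P1. If my protein also has valine at P5, the new alanine could complete a site one residue upstream, and my supposedly resistant protein would still be cut.

First, I will write out the mutated region from P8 to P3′. Scanning the wild type would miss a site that I create myself.

Second, I will slide the cut one and two residues in each direction. One step upstream, old P5 becomes P4, old P2 becomes P1, and my alanine becomes P1′.

Third, I will flag any shifted register with valine at P4 and alanine, serine, glycine or threonine at P1′, whether or not P1 is glutamine. Asparagine at its P6 or a basic residue at its P2 would add suspicion.

Fourth, if the upstream register is flagged, I will change both original P2 and P1 to alanine and scan again. If nothing is flagged, the single change is a reasonable start.

Fifth, I will test wild-type, single and double mutants together against active and inactive protease. I want tags on both ends, since one fragment may barely accumulate, and separately expressed fragments as size markers. I will call a mutant resistant only if fragments are absent. A stronger full-length band could just mean slower cutting.

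A shifted cut would look like the original on a gel, so locating it would take terminal sequencing or mass spectrometry. The shift is still an inference, and the double change has narrow support, limited to the turnip mosaic protease. My own blot must settle whether it protects this protein. I will also confirm which enzyme we have, because tobacco etch protease needs different scanning rules.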